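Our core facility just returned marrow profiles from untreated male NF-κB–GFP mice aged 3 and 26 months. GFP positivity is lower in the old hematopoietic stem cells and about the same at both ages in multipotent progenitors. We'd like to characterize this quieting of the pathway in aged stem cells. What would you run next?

The drop spares the progenitors, which hints that activated old stem cells are differentiating out of their gate. Weak chronic activity may also go unseen, so the pathway could be getting more active.

First assay fresh stem cells for Il6 mRNA and surface IL-6R and TLR4, and pooled Lin− Sca-1+ c-Kit+ cells for phospho-p65 (Ser536). Let those decide the direction. Next, verify GFP induction after eight hours of LPS plus Pam3CSK4, and replate colonies from positive and negative stem cells. Preserved induction and disproportionately poor replating by old positives would favor exit, which remains unproven without fate tracing.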